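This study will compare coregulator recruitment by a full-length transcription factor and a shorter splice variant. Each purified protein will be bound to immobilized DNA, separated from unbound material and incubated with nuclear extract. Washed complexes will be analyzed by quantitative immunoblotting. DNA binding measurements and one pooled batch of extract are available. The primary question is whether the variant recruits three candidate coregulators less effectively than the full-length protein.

A quick comparison at one shared input could label an overloaded isoform a poor recruiter. Added factor can depress coactivator yield even when the DNA has spare capacity and free factor has been removed. Because the generality of this effect is unknown, inputs will be established experimentally before candidates are analyzed.

Each isoform will undergo the finalized pulldown at twofold intervals spanning approximately 0.06 to 4 µg, with a no-factor control. An established shared coactivator outside the candidate set will serve as the reference. The selected input will be the lowest that yields near-maximal reference signal above control, subject to good recovery of a second coactivator. A maximum at either boundary will trigger a wider series. Inputs differing several-fold will be accepted regardless of similarity in DNA binding.

Three independent pulldowns will then compare the isoforms on one gel. Outcomes will be absolute recovery and (candidate signal − no-factor signal) / factor remaining after the last wash. Neither will be interpreted as affinity. Differences will be checked at neighboring inputs and by chromatin immunoprecipitation.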